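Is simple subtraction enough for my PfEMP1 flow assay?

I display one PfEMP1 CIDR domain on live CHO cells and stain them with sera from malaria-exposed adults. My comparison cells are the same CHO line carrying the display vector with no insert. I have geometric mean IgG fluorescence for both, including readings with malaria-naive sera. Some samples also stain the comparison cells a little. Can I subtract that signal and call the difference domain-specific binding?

Yes, you can. The thing to ask of any comparison cell is whether it still carries the antigen you are measuring. That becomes a concern with var knock-down parasites, which seem to retain some PfEMP1 on the infected erythrocyte. Subtracting their signal throws away real PfEMP1 binding, so a mildly trypsinized preparation or an SBP1 knockout makes a better reference there.

Your comparison cells are hamster cells with an empty vector. They have no PfEMP1 coding sequence, so their staining reflects things such as antibodies to CHO components and nonspecific sticking. Those are exactly what you want to subtract, and a protease step would serve no purpose.

For every serum, take the fluorescence of the CIDR cells minus that of the empty-vector cells, using identical staining conditions and instrument settings. Do the same for your naive panel, and call a sample positive when its difference exceeds the naive mean by more than three standard deviations. Report the result as binding to that particular domain.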